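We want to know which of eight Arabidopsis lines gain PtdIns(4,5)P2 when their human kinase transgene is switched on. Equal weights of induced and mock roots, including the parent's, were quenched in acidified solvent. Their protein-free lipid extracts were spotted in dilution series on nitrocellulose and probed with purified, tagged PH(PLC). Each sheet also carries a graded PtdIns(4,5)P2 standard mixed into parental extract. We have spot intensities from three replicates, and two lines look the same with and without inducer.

A spot's signal comes from bound probe, which depends on how much lipid is accessible. Inside living Arabidopsis roots, that link can break: PH(PLC) may remain cytosolic despite a large kinase-driven increase, perhaps because other proteins occupy the lipid or it turns over too fast. Lines screened that way must be judged by extracting and measuring their lipids.

Here extraction has already happened. Quenching stopped turnover, competing proteins are gone, and the standards show how the probe responds in root extract. The ordinary standard curve therefore applies.

Within the linear range, intensity is I = b + kA, where A is added lipid and k is the slope of the standards. Their intercept includes the parent's own lipid, so take the background b from a solvent-only area. Each sample then contains A = (I − b)/k. Correct for dilution and divide induced by mock.

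Keep lines that rise reproducibly beyond the parent and have parent-like mock values. Provided their spots fall within range, the two unchanged lines can be set aside.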